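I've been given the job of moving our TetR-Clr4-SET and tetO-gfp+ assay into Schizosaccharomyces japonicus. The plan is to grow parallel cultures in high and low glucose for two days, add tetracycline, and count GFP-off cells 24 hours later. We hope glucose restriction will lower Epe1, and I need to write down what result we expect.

The treatment begins well before the clock does, and it affects much more than one protein. Groups treated that way may already differ at time zero, and the endpoint then mixes where they began with how long they held on. Here, fewer off cells could be mistaken for worse memory, while slower division could suggest better memory. I can't honestly predict the net result.

In S. pombe, low glucose and git3Δ fail to copy epe1Δ. They increase boundary spreading but weaken this reporter's silencing before release, for unknown reasons. For japonicus that is only a suspicion, so I'll first compare full GFP distributions without tetracycline, gating on GFP-negative cells. If they match, I'll calculate final over initial off fraction, by doublings and by hours. If they don't, no such division will equalize the chromatin, and I'll record altered initial silencing with inheritance left open.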